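When does measuring more tell you less? Consider cells grown on fluorescent gelatin, which digest dark spots beneath themselves and also at a distance, probably by releasing packets of enzyme. Distant digestion can change much more than local digestion, and counting every spot together makes that change look modest.

Or consider sensory cells of the inner ear loaded with calcium dye. Blocking their response to movement dims the cytoplasm, yet a zone near the top keeps glowing, probably with trapped dye. Include it and the fall can vanish. In each case, a steadier component dilutes the interesting one.

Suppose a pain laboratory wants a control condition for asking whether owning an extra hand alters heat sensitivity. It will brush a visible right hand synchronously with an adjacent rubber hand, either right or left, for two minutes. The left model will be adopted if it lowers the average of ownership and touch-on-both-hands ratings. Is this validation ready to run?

That average also has a mobile part and a steadier one. Ownership is the counterpart of the distant spots and the dimming cytoplasm. Doubled touch resembles the local spots and the glowing zone: on the limited evidence available, people feel it about as strongly with a wrong-sided hand. The average will therefore tend to understate the loss of ownership, and the laboratory could discard a control that does just what it needs.

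The scoring should change first. Judge the left model on ownership items alone, including one that asks whether it feels like part of the body without naming a side. Compare models within each volunteer using a paired t-test, allowing about 25 people for this moderate effect and adjusting after a pilot. Doubled touch is a real experience, so record it as a secondary outcome, but do not require it to fall before accepting the control.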